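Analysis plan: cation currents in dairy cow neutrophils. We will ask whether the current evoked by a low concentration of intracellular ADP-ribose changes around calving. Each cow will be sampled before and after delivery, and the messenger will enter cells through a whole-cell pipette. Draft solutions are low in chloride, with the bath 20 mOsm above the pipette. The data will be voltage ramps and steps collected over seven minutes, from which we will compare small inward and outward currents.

These traces arise as pipette solution replaces cytoplasm, and they sum every conductance that this exchange opens. In human and mouse neutrophils, that includes LRRC8A anion current, which develops without swelling. Substitute anions as large as gluconate carry it, so our draft solutions could overstate outward cation current. Its size in cattle must be established in pilot cells.

1. All conventional recordings will have 100 µM NPPB in the bath throughout. This is the essential addition. DCPIB at 10–20 µM is the fallback. Tamoxifen is excluded because it acts slowly and later causes leaks.
2. We will first test the blocker on our cation current, using amphotericin perforated patch if the current can be evoked there. That configuration largely avoids the anion current, but cannot supply ADP-ribose and may activate the NADPH oxidase.
3. Gluconate will replace most chloride on both sides. Pipette ionic strength will stay near 150 mM, calculated as I = ½Σcz², where c is each ion's concentration and z its charge. Sugar will not replace salt, because low ionic strength amplifies the contaminant.
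4. We will suppress proton current with 100 µM free Zn²⁺, checking that our target tolerates it. Zinc leaves the anion current intact. Total zinc and calcium will be raised to cover binding by gluconate.
5. Pilots will be followed for all seven minutes for a growing, outwardly rectifying component with instant activation, no tails and sag above about +90 mV. Absent sag will not clear a recording, nor will loss of inward current in NMDG.
6. We will then exchange bath gluconate for chloride at constant free divalents, correcting junction potentials. A rise in outward current will mean that block is incomplete.

Evidence for needing NPPB in gluconate is qualitative, so we will finalize the recipe only when our own residual is negligible beside the ADP-ribose response.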